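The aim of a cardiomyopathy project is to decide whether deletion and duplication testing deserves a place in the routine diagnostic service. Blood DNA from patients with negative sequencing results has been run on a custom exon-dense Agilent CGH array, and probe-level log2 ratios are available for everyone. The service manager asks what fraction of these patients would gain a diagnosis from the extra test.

The customary route is to call stringently and count carriers, which understates the yield. Observed yield is roughly true yield × detection probability, and detection depends on variant length.

An exonic variant shifts only its few overlapping probes, towards −1 or +0.58. Since the ADM-2 score is about |shift| × √n / noise, reaching threshold T takes n ≈ (T × noise / shift)² probes. Moving from 6 to 8 nearly doubles that requirement and may halve the true calls, while extended, weak artifacts still qualify.

So detect at 6, with centralization and GC correction but without Fuzzy Zero, admitting two-probe intervals and absolute means above 0.3. Remove artifacts by height instead: a third of the probes must attain −0.8 or +0.5, including two in any three-probe interval. Have two people review called and uncalled targets. Then divide the number of patients with independently confirmed, pathogenic variants by the number tested.

Present this as a lower bound for non-mosaic variants, using replicates to estimate misses. Support for the cutoffs is slim, so verify that they recover known small variants.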